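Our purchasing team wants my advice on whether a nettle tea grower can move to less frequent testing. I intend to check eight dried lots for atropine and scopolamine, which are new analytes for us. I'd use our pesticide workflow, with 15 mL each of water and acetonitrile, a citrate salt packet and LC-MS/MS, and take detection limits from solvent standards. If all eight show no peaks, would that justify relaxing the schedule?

Most people would first count the non-detects and approve the grower. Yours would not justify that yet, because solvent standards don't show what you can detect in tea. Your preparation also gives away signal: equal-volume water and acetonitrile with citrate salts produces smaller tropane spike peaks in dried herbal tea than acetonitrile by itself. Lightly contaminated lots could look clean.

Build the assay without water, then check it against your wet workflow on blank nettle, changing nothing else. Spike each version before extraction and, separately, in the final extract. A poorer before-to-after ratio of raw areas with water reveals extra preparation loss, while weaker final-extract spikes reveal extra suppression.

Get some naturally contaminated nettle and extract that both ways as well. The grower's risk is stray weed fragments, and spikes cannot show how well you extract those. Bring water back only if the comparison supports it.

Finally, establish in nettle that you can quantify below your acceptance limit. Keep the present schedule until all eight lots have been tested with that method.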